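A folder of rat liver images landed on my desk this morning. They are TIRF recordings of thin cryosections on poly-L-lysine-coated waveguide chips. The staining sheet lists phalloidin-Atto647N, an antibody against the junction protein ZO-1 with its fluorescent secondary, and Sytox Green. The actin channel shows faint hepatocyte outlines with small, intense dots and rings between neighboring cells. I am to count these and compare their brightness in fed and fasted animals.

A hurried cleanup that discarded the bright dots would remove the very structures I am supposed to measure. Bile canaliculi are surrounded by actin, and in cross section they should look like dots and rings between hepatocytes.

I would suspect staining deposits if these sections had received a CellMask dye along with phalloidin, since that pair scatters dense spots over waveguides. But the sheet shows only an antibody label and a nuclear stain alongside it, and phalloidin works cleanly with both kinds. Having Atto647N on the phalloidin does not create that problem by itself. I therefore have no reason to request new sections with the labels split up.

I'll analyze the images as they are. After a routine look at the bare chip and a check that acquisition settings match, I'll subtract background, apply one threshold rule to both groups, and record the number of profiles per tissue area and their intensities. The neighboring ZO-1 signal will help identify canaliculi. Then I'll summarize by animal and compare the groups.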